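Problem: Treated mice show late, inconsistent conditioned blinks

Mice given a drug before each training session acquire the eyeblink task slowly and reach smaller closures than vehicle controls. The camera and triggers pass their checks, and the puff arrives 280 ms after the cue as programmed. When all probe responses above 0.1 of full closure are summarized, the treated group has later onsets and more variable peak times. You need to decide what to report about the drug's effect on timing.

**Possible cause:** The threshold accepts minor spontaneous lid movements along with learned blinks. The weaker the learning, the greater their share. Because they occur at arbitrary times, they widen the latency distribution and usually draw its mean toward the window's center. The shift equals their share multiplied by the difference between their mean latency and the true mean. Onset can move by tens of milliseconds, while peaks near the center move little but become much more scattered. Changing the onset estimator will not remove these events.

**Procedure:**

1. Measure onset, peak time and peak amplitude on puff-free trials with a quiet baseline and closure over 0.1. Extend the window beyond 280 ms, but avoid needless length, which admits more spontaneous events.

2. Draw an amplitude versus latency scatterplot for each treatment. Suspect contamination if low points span the window while high points peak near 280 ms. Compare with the first training day, and score cue-free recordings to see how often the detector fires by chance.

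3. Apply the main fix, which is to put trial amplitude in the primary model for each of the two latencies:

   `latency ~ treatment + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

   Never center amplitude by animal or treatment, as this leaves the groups' size difference uncorrected. Substitute a spline if the plot bends.

4. Run two further fits, one omitting amplitude and one using a cutoff above the low scatter. Set that cutoff with treatment labels masked.

5. Divide each animal's latency standard deviation by its mean and compare groups. Repeat at the higher cutoff, because step 3 does not correct variability.

6. Give separate estimates and confidence intervals for response rate, amplitude and adjusted timing.

**Interpretation:** A difference remaining among large, similarly sized blinks supports a timing effect. One that fades may come from poor acquisition, although this does not prove normal timing. Always include the unadjusted estimate, since adjustment can absorb a real joint change in size and timing. If amplitudes hardly overlap, state that the adjusted comparison is unreliable.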